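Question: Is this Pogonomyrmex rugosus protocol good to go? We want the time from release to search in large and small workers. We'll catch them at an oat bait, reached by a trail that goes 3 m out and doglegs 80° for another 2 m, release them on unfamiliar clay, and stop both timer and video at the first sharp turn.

Best answer: You're treating a swerve as the end of homing, although the way home includes one. Any navigator reproducing such a route could trip that criterion midway.

Your timer might thus stop at the ants' version of the dogleg, underestimating time to search. Veromessor pergandei can change legs without pheromone or familiar views, probably by dead reckoning. That is grounds for checking your species, though it may behave differently.

Leave the video running for five minutes. Separate segments at turns over 60° sustained for at least 20 cm, and give each successive set of headings a Rayleigh test. If second segments line up with the nestward leg, keep the clock running until the turn after which headings scatter. Let bearing decide, even for ants turning well before 2 m, as Veromessor covers only about 40–80% of the leg first.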